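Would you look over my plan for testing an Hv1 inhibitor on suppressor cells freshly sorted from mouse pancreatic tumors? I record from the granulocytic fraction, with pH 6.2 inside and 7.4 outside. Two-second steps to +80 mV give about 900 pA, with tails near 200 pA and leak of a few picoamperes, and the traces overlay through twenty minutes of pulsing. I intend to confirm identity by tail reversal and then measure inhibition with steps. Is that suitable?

Yes, go ahead. Reversal criteria become misleading when tails are so small that leak pulls their reversal toward zero, as in monocytic suppressor cells, which often give under 100 pA and seem to dislike long steps. Your tails dwarf the leak and your cells stay stable during pulsing. Steps and tails are the better choice, because they reveal selectivity and kinetics directly.

Activate the current with a fixed prepulse, return to a series of voltages around the predicted −70 mV, and interpolate where the tail changes sign. Repeat at another bath pH and check that reversal follows the proton equilibrium potential. The ideal shift is about 59 mV per unit, though real cells can fall somewhat short. Keep the buffering strong and allow recovery between pulses, since large currents deplete internal protons.

Then record a steady baseline, apply the inhibitor until the effect levels off, and report the fraction of end-of-step current remaining against time-matched vehicle. Measure reversal again in drug to detect a change in internal pH, and compare activation curves and time courses for altered gating.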